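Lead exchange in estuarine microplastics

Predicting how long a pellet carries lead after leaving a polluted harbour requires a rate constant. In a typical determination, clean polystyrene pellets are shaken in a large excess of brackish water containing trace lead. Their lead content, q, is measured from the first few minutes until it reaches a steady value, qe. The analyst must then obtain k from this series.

A hasty fit of q = qe[1 − exp(−kt)] can predict release up to ten times too fast, although the curve looks acceptable. It mistakes the brief, rapid influx during diffusion layer formation for sustained exchange. Because this distortion varies among plastics, taking ratios does not cancel it.

The simplest remedy is to fit q = qe − (qe − q0)exp(−kt), with the adjustable intercept q0 representing the early influx. The point (0,0) must be excluded, since it reintroduces much of the error. Where a remaining uncertainty of about twofold matters, the initial transient should be modelled explicitly.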